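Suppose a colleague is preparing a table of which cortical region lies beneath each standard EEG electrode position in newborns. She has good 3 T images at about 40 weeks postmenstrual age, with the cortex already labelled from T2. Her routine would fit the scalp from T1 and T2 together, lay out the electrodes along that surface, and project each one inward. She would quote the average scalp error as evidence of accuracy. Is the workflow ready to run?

The cortical labels can stay, since T2 suits neonatal brain segmentation, but the scalp step needs changing. Each projection starts from one small patch, and a false bump or dent there could send it to the wrong region. Supplying T2 to a fitter can markedly enlarge such local departures from T1 tracings, and the average she intends to quote would scarcely show it. Just omitting T2 may do little for the worst patch.

I would have her set aside heads with cropping, motion distortion or haematoma, then threshold each T1 automatically. The cutoff should maximise w0 × w1 × (m0 − m1)², which is the product of the two classes' voxel fractions and the squared difference between their mean intensities. Filling the boundary in three planes gives the head shape. This can sharply reduce the largest error while keeping about the same average accuracy.

Since that benefit is known from a single fitter and protocol, she should compare it with a T1-only fit, especially around the electrode sites. She should then place the electrodes on the checked thresholded surface.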